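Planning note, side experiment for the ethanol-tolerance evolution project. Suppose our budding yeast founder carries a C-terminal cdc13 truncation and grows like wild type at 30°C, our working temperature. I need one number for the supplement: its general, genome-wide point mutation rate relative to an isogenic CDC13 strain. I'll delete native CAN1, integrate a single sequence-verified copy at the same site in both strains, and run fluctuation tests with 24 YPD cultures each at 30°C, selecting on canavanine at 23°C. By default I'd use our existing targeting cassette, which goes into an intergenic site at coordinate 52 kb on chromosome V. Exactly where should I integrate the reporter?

We want one reporter to stand in for the whole genome. CAN1 normally does that well because the mutation being tested, say a mismatch repair defect, acts more or less everywhere. Cdc13, however, caps telomeres. When capping falters, resection can expose single-stranded DNA for tens of kilobases inward, and that DNA is highly prone to point mutation. So we could have a large effect near chromosome ends and none elsewhere.

Does normal growth at 30°C rule that out? It argues against persistent uncapping in most cells, but we are counting events at a few per ten million divisions, and occasional, repaired uncapping could dominate those without changing the doubling time. Selecting at 23°C limits trouble on the plates, but the mutations arise earlier, in the cultures. Using the same site in both strains cancels ordinary position effects, though not one that exists only in the mutant.

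Now we place the cassette. Coordinate 52 kb is about 52 kb from the left telomere, only some 20 kb further in than native CAN1. From memory, that is just inside the first essential gene, so terminal deletions should no longer give viable resistant colonies. But an essential gene is no barrier to resection followed by resynthesis. The site may lie beyond most tracts, yet we don't know their lengths for this allele, and rare long ones could matter. If we measured a threefold increase there, we couldn't say whether it was local or general. Moving costs us only new homology arms, since we have to build both strains anyway.

The 52 kb site therefore carries an avoidable risk of reporting a telomeric effect as a genome-wide rate. We should retarget to the middle of the right arm of chromosome II, in an intergenic gap beside LYS2, at roughly 470 kb and over 300 kb from either end. Those coordinates are also from memory, so we pick the exact junction from the genome annotation, clear of promoters and repeats, and use it in both strains.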